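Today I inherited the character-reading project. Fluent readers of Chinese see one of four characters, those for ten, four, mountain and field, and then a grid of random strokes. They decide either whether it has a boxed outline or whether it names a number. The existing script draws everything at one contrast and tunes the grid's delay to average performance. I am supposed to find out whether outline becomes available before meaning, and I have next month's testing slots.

One mask rarely hides different items equally. Ten and mountain have few strokes and may vanish first. Both are unboxed, so a reader could score well by treating nothing as "unboxed", while gaining nothing on the number question. Tuning average performance leaves that shortcut open.

I need detection measured character by character. I'll mix targets with an equal number of blanks, jitter the grid, and span delays from chance to ceiling. Each reader gets a bootstrapped d′, z(hits) minus z(false alarms), per character and delay. Wherever the middle delays reveal a mismatch, I'll alter that character's stroke width or contrast and measure again.

How close is enough? If unboxed and boxed characters are seen with probabilities a and b, and "unboxed" is guessed on a fraction c of unseen trials, the gain is (c − 0.5)(b − a)/2. A visibility gap of 0.2 could therefore buy five percentage points. I want that well below my expected effect.

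Both tasks will use the final settings. Since matching has little direct testing behind it, I'll keep checking detection during the main sessions.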